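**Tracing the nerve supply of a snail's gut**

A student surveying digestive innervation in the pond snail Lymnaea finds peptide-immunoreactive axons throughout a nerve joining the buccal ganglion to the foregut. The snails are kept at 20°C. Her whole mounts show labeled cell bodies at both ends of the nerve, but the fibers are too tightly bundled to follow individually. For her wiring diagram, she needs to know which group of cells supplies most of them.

Nerve ligation can answer this question, provided the disconnected axons have time to lose their staining. It is tempting to calculate a wait from fast axonal transport and look for accumulation the next morning. However, axons on both sides already contain peptide, and a visible accumulation may never form. Fading probably depends on degeneration, whose pace cannot be calculated from transport speed.

In the esophageal nerve of living Aplysia near 15°C, the working interval is three days, about three times the transport estimate. That figure has a narrow, qualitative basis, and a different species at a different temperature needs its own time course.

1. Assign animals to several survival times, including three days and both shorter and longer intervals.
2. Anesthetize each animal and expose the nerve through a small incision.
3. Tie it midway along its unbranched length with suitably fine thread, tightly enough to sever the axons. Leave the opposite nerve intact.
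4. Close the wound as appropriate for the species, and hold the animals at a constant temperature.
5. At each interval, remove the ganglia with both nerves attached. Fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer, having first checked that this Aplysia recipe suits freshwater tissue.
6. Immunostain, and compare each whole segment with the corresponding control region. Comparison across the knot alone cannot separate loss from gain.
7. Adopt an interval at which fading is consistent between animals.

Loss on the ganglion side indicates mostly peripheral cell bodies, while loss on the foregut side indicates central ones. The connected segment may look entirely normal. Surviving fibers may be incompletely degenerated or of the opposite origin, and an unchanged nerve settles nothing.

Finally, backfill toward the suspected source with biocytin and stain for the peptide. Use several preparations, because small neurons fill poorly.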